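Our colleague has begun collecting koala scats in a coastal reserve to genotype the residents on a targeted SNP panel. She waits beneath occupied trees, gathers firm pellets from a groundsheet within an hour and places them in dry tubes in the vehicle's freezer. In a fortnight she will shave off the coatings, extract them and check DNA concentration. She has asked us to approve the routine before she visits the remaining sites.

The routine should change before she goes out again. Although host cells sit in the coating, freezing and then shaving it can leave roughly two thirds of loci without a call. Moving those cells into buffer while the pellet is fresh can bring losses close to those of a biopsy.

She should carry tubes in which a pellet can move freely, preloaded with the kit's starting lysis volume, which is 800 µL of CD1 for PowerFecal Pro. Under the tree, she should cap one pellet inside, shake it enough to wash every side while keeping it whole, and remove it. Immersion without shaking forfeits most of the benefit, so she should settle the duration and force in a short pilot. The liquid goes into the vehicle's freezer at −20°C and directly into extraction within a month.

Concentration is a poor check because bacterial and leaf DNA contribute to it. She should calculate each sample's fraction of uncalled loci, inspect the worst samples, count those passing her threshold and compare replicate genotypes. Koalas already sampled are worth revisiting.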